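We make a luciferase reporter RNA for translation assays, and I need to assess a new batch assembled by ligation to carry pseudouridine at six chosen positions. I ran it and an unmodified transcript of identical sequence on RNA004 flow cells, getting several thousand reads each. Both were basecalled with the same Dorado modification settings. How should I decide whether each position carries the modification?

Most people would first look for U-to-C errors, but on RNA004 these can be nearly absent even at complete modification. Do not require them or count Cs as modified.

At each position, divide Dorado's modified reads by all reference-matching reads classified as modified or canonical. Subtract the false-positive rate for that centred 9-mer in your unmodified transcript, and retain positions reaching 20%. Claim high confidence only after an independent assay, such as chemical mapping.

Experience across labs is mixed, so verify the readout using known mixtures of modified and unmodified oligonucleotides.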